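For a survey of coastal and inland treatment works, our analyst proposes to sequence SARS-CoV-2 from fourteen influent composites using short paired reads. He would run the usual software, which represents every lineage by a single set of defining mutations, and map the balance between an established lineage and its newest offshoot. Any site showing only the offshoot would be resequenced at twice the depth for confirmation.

Change the estimator to WEPP, and give it a complete, lineage-labeled mutation-annotated tree that is current for the survey. The proposed software misallocates abundance between adjacent lineages, probably because the genomes in circulation differ from their lineage's root and share mutations with its neighbors. It can report only the offshoot where the established lineage remains common. This happens at good depth, so resequencing can simply repeat the wrong answer.

After confirming that both lineages are in the tree, he should run each composite through the full procedure. WEPP selects haplotypes supported by the reads and fits their proportions to the observed allele frequencies. Under its defaults, haplotypes below 0.5% are absorbed into their nearest candidate, rarest first. It then refits, adds relatives within two mutations of the survivors and repeats until stable or through ten rounds. Expect abundance error on known short-read mixtures to shrink to about one fifth.

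He should drop the confirmatory resequencing and draw the fourteen-site map from the final haplotype proportions, summed by lineage.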